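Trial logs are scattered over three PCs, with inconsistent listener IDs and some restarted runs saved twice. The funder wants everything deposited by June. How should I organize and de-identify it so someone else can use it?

Build one clean dataset by script from untouched copies of the logs. Check your consent forms and ethics approval first, since they determine whether the deposit can be open or needs controlled access.

1. Copy everything into a read-only, backed-up archive with one folder per PC.
2. Make an inventory with one row per file, giving PC, original ID, start time, condition, trial count and checksum.
3. Map every ID variant to a new random ID, using booking records to settle ambiguities. Store this key securely, outside the deposit.
4. Find exact duplicates by checksum, and restarts by overlapping trial sequences. Keep one copy of each trial, and flag aborted runs. Apply a rule that ignores performance, such as analyzing the first complete run.
5. Export listeners.csv, runs.csv and trials.csv, linked by IDs, with consistent units and missing-value codes.
6. Remove names, initials, birth dates, free-text comments and file paths. Replace dates with days since first visit, band ages, and coarsen rare characteristics.
7. Write a README and data dictionary covering procedure, equipment, calibration and exclusions. Include the analysis code, checking it for original IDs.
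8. Deposit in the funder's preferred repository, or otherwise Zenodo or OSF, with a DOI and a license such as CC0 or CC BY.

Aim to finish in April, then have a colleague reproduce one figure from the deposit alone. That exposes missing documentation while there's still time to fix it.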